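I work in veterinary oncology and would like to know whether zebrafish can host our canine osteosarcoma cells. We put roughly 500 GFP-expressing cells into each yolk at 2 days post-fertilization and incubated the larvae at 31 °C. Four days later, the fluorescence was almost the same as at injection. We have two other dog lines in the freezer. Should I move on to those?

Give this line another test first. An unchanged endpoint could mean that the cells sit idle in yolk, although they might grow elsewhere, or that they multiplied and were then lost. Mouse B16 melanoma can do the latter, climbing for three days before collapsing when the larvae are 5 to 6 days old. Yolk outcomes vary among laboratories, so your dog cells need their own check.

Split one harvest between yolk and perivitelline injections, hold the temperature constant, and image every 24 hours. For each fish, add up area × mean intensity across all tumor deposits, having confirmed that this measure scales with injected cell number.

Where a curve has a maximum, fix that day for later experiments and report maximum/initial for growth and final/maximum for persistence. Where it has none, use final/initial. Follow up any fall with a tolerated dose of dexamethasone against vehicle. A rescue, as occurs with B16, would point toward host immunity without proving it. If only the perivitelline grafts grow, keep the line and change the site.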